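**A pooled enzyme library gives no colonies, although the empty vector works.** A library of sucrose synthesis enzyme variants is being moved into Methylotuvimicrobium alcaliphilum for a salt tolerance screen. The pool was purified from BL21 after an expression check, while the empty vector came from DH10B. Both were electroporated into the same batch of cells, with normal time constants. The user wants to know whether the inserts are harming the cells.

Rule out the production host before redesigning inserts. BL21 naturally lacks Dcm methylation, and DNA without it can fail entirely in this recipient. Pass the pool through Dam⁺ Dcm⁺ DH10B, keeping enough colonies to preserve diversity, and purify it again. Pulse equal masses of new pool, old pool and empty vector, since this diagnosis rests on little direct evidence. Suspect the inserts or the preparation if only the empty vector works. If an IncP backbone gives low counts throughout, consider curing the recipient's native plasmid, which may also impede conjugation.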